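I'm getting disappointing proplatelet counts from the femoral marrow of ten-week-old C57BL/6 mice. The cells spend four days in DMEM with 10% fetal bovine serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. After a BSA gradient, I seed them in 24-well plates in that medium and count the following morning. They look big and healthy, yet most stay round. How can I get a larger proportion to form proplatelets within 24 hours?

Change the medium you use after the gradient. Your cells need repeated endomitotic cycles to mature, so keep those first four days as they are. Once mature, they make proplatelets almost solely in G1. Serum removal seems to keep them in that phase, whereas reseeding in complete medium holds your yield down.

As soon as you collect the enriched fraction, wash it gently without serum and seed it in prewarmed, serum-free DMEM. You can drop the hirudin here: marrow cells generally need it when serum is present, but the gain from starvation doesn't depend on it. Use one thrombopoietin concentration across your comparisons. Record images hourly for 24 hours, then divide proplatelet-bearing megakaryocytes by all megakaryocytes and multiply by 100.

Not every lab sees this benefit, so measure it against your current medium in at least three independent, split preparations. Track viability and cell totals to rule out selective loss of round cells, and confirm beaded extensions with tubulin staining. Retain serum wells for any morphology work, as starved cells make more, smaller tips.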